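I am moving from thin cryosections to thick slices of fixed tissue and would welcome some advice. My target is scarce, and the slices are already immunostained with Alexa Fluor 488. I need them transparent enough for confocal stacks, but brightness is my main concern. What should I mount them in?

Keep the iohexol (Histodenz) concentration low. This compound dims Alexa Fluor 488 and other xanthenes increasingly as you add more, which makes the customary RIMS, at roughly 80-88%, a poor fit.

Use OPTIClear, in which 25% 2,2'-thiodiethanol and 20% N-methylglucamine make up the refractive index alongside just 32% iohexol (all w/v, pH 7-8). Soak slices in at least three volumes for six hours at 37 °C, then image in it straight away. Expect some loss relative to buffer, and gauge it by imaging a spare slice's surface before and after.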